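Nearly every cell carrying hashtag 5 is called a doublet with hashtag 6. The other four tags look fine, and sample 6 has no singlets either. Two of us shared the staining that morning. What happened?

Most likely both hashtags went into the same cells during staining. With two people sharing the job, each may have tagged the last two tubes in a different order, or used a mix containing both antibodies. These are probably single cells carrying two labels, which you can confirm by checking that their RNA counts resemble those of the other four samples.

Plot raw tag 5 counts against tag 6, and count the cells involved. One double-positive cloud holding about two samples' worth of cells means that both tubes got both tags, or that the samples were combined before washing. If it holds only one sample's worth, one tube probably got both tags and the other got neither, so look for the missing sample among the healthy negatives. Two clouds with different tag ratios suggest cross-contamination of the tubes or stocks, and you may be able to gate them apart manually.

Also spend five minutes ruling out a bookkeeping error. If the two tags have identical counts in every cell, check the feature reference and your script for a duplicated entry or row, then correct it and rerun.

If the labels really are mixed, changing HTODemux thresholds won't restore identity. Genetically distinct donors can be separated with souporcell or Vireo, though you'll need reference genotypes or a known difference to name them. For one male and one female, Xist and Y-linked genes will assign many cells. With same-sex inbred animals, keep these cells for clustering and annotation, but leave them out of per-sample comparisons and repeat those two samples. The other four remain usable, though I'd redo their calls with 5 and 6 merged as one tag.

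Before repeating, use fresh aliquots of both antibodies in case a stock is contaminated. Have one person add all the tags from a prelabeled strip while the other ticks off each tube.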